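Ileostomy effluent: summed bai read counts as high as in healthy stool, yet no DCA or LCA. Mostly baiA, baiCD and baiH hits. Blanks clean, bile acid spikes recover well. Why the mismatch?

Most likely those reads come from homologs rather than a working bai pathway. baiA, baiCD and baiH, like baiB and baiF, belong to large enzyme families, so ileal bacteria can supply hits to all five without making any DCA. Little or no DCA and LCA is normal without a colon.

I'd check in this order:

1. Score each gene separately, normalized for length and depth. Base the call on baiE, with baiG or baiI as support, though some producers lack those two. This rule is provisional, so check it against your bile acids.
2. Remap with homologs as decoys, starting at 80% amino acid identity over 30 residues and two independent fragments per gene. Include uncultured Oscillospiraceae and Eubacterium sp. c-25 references, since Clostridium scindens alone misses divergent producers and looser cutoffs admit baiE lookalikes. If you can assemble the hits, check their taxonomy and neighboring genes.
3. If baiE holds up, or sequencing was too shallow to catch this short gene, measure absolute abundance by baiE qPCR with broad primers. Effluent carries far fewer bacteria than stool, so equal read counts can mean very few producers.
4. If producers really are plentiful, suspect rapid transit, oxygen or lack of substrate. The pathway needs unconjugated bile acids, so see whether yours are still mostly conjugated.

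For a functional answer, incubate fresh effluent anaerobically in buffered medium with 100 µM labeled cholate for up to five days, with healthy stool as a positive control. Labeled DCA would show that the capacity exists but is limited in vivo.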